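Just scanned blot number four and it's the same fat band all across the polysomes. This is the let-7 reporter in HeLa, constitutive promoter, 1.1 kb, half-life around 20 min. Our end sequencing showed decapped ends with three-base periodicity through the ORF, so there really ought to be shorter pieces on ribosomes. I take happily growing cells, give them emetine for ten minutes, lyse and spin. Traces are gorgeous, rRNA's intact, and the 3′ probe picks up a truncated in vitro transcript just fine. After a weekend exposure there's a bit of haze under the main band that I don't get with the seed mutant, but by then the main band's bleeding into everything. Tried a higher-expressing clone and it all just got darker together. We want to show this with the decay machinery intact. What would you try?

I'd stop transcription for about one half-life before the emetine, so existing transcripts enter decay without being replaced. At steady state, intact mRNA swamps fragments spread over hundreds of lengths, and more expression or exposure can't change that ratio. Your seed-dependent haze is probably the real thing.

Give 5 µg/ml actinomycin D for 20 minutes, then add 100 µg/ml emetine for ten without washing, and lyse as usual. You'll lose about half the main band, but fragments should stand out better. The timing may need tuning in HeLa, so compare a ten-minute shutoff and emetine alone, and check that the traces stay unchanged. Use the condition where the haze is strongest relative to the main band. It should be absent with a 5′ probe and much weaker in the seed mutant. Don't read the enriched fragments as steady-state levels.

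If that isn't enough, I'd try these:

- Deplete intact RNA from pooled polysome fractions with biotinylated oligos against the extreme 5′ end, then blot the remainder. This is quick if you have RNA left.
- Compare your harvest with adding emetine only at lysis, since frozen ribosomes may hold XRN1 near the start of newly decapped messages.
- Put the reporter under Tet-off control for a more synchronous pulse-chase. Induce briefly, shut off with 1 to 2 µg/ml doxycycline, and blot total RNA at 0, 20, 40 and 60 minutes to choose a harvest time.
- Insert a rare-codon stretch late in the ORF to gather the smear into a band. Strong stalls can trigger no-go decay, so check that it stays seed-dependent.

All of these leave the decay machinery intact. If the blot remains marginal, run your end sequencing on the polysome fractions. Either way, show that the fragments shift to lighter fractions after puromycin, omitting emetine from that control.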